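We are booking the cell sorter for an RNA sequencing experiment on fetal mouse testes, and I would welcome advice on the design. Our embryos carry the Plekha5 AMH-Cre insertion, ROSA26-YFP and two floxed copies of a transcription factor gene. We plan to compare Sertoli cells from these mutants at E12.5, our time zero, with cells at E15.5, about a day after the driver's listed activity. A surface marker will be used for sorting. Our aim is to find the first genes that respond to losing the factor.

Your time zero already carries Cre, and only a literature date says that it is unrecombined. Such dates show that deletion has happened by a given stage. This line can activate the reporter in essentially all Sertoli cells by E12.5, with target protein gone about a day later. By E15.5, you could be sequencing secondary effects in surviving cells. Run a pilot before making libraries.

1. Collect E11.5, E12.5 and E13.5, with E14.5 to catch slower protein loss. Sampling before E12.5 is essential for locating onset. Sex E11.5 embryos by PCR. If animals are limited, begin at E12.5 and move earlier if labeling is complete.
2. Include Cre-positive reporter embryos with wild-type target alleles at each stage. Set the YFP gate with Cre-negative gonads.
3. Measure YFP-positive Sertoli cells as a fraction of all Sertoli cells in each embryo. Check that your surface marker works at these ages and does not depend on the target.
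4. Section one gonad per embryo and stain for YFP, the factor, and GATA4 or WT1. Use cord position where possible, and exclude the PAX8-positive rete. Immunostaining also checks for weak YFP that the sorter might miss.
5. Calculate the fraction of YFP-positive cells lacking the factor, using neighboring cells that express it as a staining control.
6. Confirm target excision by PCR on sorted YFP-positive cells, since protein can persist after the gene is gone.
7. Report recombination and protein loss as separate intervals. If the first stage is fully labeled, say "by" that stage.

Then sequence mutants and age-matched controls at the first stage of protein loss and a day afterward. Other groups have had mixed results with this timing, and E11.5 is only a candidate negative, so base the booking on your pilot.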